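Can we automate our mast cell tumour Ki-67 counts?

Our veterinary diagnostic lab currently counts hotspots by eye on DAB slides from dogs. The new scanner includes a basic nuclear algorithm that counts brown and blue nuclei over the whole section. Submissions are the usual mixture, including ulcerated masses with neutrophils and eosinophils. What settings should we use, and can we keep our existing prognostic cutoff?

Your hotspot cutoff will not transfer to whole sections, and a simple brown/blue split needs changing too. A pathologist skips granulocytes, whereas the algorithm counts their frequent nonspecific blush as Ki-67. Inflamed submissions can then look more proliferative, whether you express positives as a percentage or per area.

1. Annotate tumour only, leaving out ulcerated surface, adnexa, big vessels and lymphoid clusters.
2. Bin nuclei by mean central DAB. Try an optical density above 0.56 for strong, where OD = log10(255/value).
3. Calibrate on inflamed submissions, aiming to keep obvious tumour labelling in that bin and recognisable granulocytes out. Spend most of your effort here, and recheck whenever the protocol or scanner changes.
4. Make strong nuclei per mm² of tumour the headline figure. Store percent positive and every bin, as some true labelling is pale.
5. Review overlays against manual counts, and flag cases with over one inflammatory cell per ten tumour cells.

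This appears to lessen the bias, but it is not proven tumour-specific, and its prognostic value remains exploratory.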